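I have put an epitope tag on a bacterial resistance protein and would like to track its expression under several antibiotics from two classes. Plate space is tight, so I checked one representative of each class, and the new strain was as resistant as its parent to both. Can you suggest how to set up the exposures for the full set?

Start by measuring MICs for parent, tagged strain and knockout side by side on every antibiotic. Your representatives cannot speak for their classes, because a tag that costs nothing against one compound can cost eightfold against its neighbour, though how often is unclear. Save wells by tailoring each strain's range.

For each drug, parent/tagged gives the loss and tagged/knockout gives the surviving protection. Some loss is tolerable for tracking expression, provided protection stays substantial throughout. Otherwise, redesign the tag. Then dose from the tagged MICs and make that strain your reference.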